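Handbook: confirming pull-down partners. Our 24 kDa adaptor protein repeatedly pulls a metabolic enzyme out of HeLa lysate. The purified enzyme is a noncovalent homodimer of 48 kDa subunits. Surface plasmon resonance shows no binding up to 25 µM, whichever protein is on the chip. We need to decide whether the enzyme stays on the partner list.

Writing "false positive" now could discard a real partner. Lysate may contain free subunits, but purified enzyme is mostly assembled, so a site at the dimer interface stays buried in both orientations.

1. Amine-couple the enzyme at low density with light activation, so most dimers attach through one subunit. Record the immobilized response.
2. Pulse with 10 mM glycine for 30–60 seconds to release the untethered subunit, then restore running buffer. Step from pH 3 toward pH 2 only as needed, to limit damage.
3. Confirm that the immobilized response plateaus at half. Without this evidence of monomers, a negative is unresolved.
4. Reinject adaptor at 0.05–25 µM, because the interface is now exposed.
5. Check that unrelated analytes do not bind and that adaptor ignores an unrelated acid-treated protein, since acid can cause stickiness.

Keep the enzyme if binding is specific and concentration dependent. Drop it if the verified monomer is also negative. This procedure rests on one protein pair and is unsuitable for subunits that unfold irreversibly.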